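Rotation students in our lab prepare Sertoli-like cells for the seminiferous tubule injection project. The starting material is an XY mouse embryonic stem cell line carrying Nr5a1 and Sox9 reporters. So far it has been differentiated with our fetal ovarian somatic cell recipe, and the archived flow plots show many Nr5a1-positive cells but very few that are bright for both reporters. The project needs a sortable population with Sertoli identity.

1. Make epiblast-like cells over 42 hours, then move to supplemented Glasgow's medium, ideally containing 10% KnockOut Serum Replacement.
2. Form aggregates on day 0 in 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. This early WNT activation is needed to induce Nr5a1.
3. On day 2, replace CHIR99021 with 3 μM retinoic acid, 30 ng/mL Sonic hedgehog and 1 μM PD0325901 to continue induction.
4. **On day 4, switch to 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9.** This is the decisive step, because without WNT inhibition even XY cells become ovarian-like. Resist removing BMP4 on account of its feminizing role in embryos. Functional Sertoli-like cells arise in it, and its omission is untested.
5. Allow differentiation to run until about day 8, then collect Nr5a1-high, Sox9-high, PDGFRα-negative cells, which excludes the interstitial fraction.
6. Stain for AMH and PAX8, since Pax8-positive supporting-like cells also express Sox9. A parallel culture lacking IWR1 should have almost no cells bright for both reporters.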